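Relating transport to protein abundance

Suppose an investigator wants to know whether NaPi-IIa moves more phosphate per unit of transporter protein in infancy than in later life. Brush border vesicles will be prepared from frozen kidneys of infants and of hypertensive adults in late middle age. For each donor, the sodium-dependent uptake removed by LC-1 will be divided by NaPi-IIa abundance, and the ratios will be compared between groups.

Such a ratio is meaningful only if the transport in its numerator belongs to the protein in its denominator. LC-1 inhibits NaPi-IIb and NaPi-IIc as well as NaPi-IIa. In both donor groups, it suppresses about 20–40 percentage points more sodium-dependent uptake than the NaPi-IIa-selective compound BAY-767. The proposed numerator is therefore likely too large, and the error need not cancel between groups.

Assay three portions of every preparation, containing vehicle, 100 µM LC-1 or 100 µM BAY-767, each with 1% DMSO. Measure uptake for 10 seconds at 25°C and pH 7.4, and subtract the value in 125 mM KCl from that in 125 mM NaCl. The decrease from vehicle is the uptake sensitive to each inhibitor.

The LC-1 decrease estimates total SLC34 activity. The BAY-767 decrease sets a minimum for NaPi-IIa, assuming selectivity holds at 100 µM, although these human estimates have not been checked against an independent measure. Present both decreases, divide only the BAY-767 value by NaPi-IIa abundance, and describe the group comparison as one between lower bounds.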